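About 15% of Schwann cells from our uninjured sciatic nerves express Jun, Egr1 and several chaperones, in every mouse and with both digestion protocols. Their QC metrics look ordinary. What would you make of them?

They're most likely ordinary Schwann cells reacting to handling. Jun, Egr1 and chaperones are a classic acute stress signature, and such cells usually pass QC. Seeing it with both digests doesn't make it biological, because both share nerve cutting, desheathing and the delay after death. That holds even if one is a cold digest, which reduces transcription but can still induce heat shock genes.

Jun does also drive repair Schwann cells, so look for Gdnf, Shh, Olig1 and raised Ngfr, with reduced myelin genes. Compare within subtypes, since Remak cells normally express more Jun and Ngfr. If you mainly find Fos, Fosb, Dusp1 and Hspa1a across both myelinating and Remak cells, handling is the better explanation.

The deciding experiment is RNAscope for Egr1, Fos and Hspa1a with Sox10, on rapidly perfusion-fixed nerves from about three mice. Include a cut nerve held at 37°C for an hour as a positive control. Signal confined to that control points to artefact, whereas a similar fraction in intact nerve would merit following up. If it's ambiguous, label with 4-thiouridine during digestion and see whether these cells merge with the rest once labelled transcripts are removed. Include an unlabelled digest for background and, if feasible, nerve labelled in vivo for normal turnover.

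Meanwhile, label them as stress-associated and check that your conclusions hold with and without them. I wouldn't regress out the signature if you plan injury comparisons, as it overlaps the real response. Next time, dissect quickly into ice-cold buffer with actinomycin D, around 5 µg/ml, and keep it present through digestion (except in 4-thiouridine runs), or use nuclei from snap-frozen nerve.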